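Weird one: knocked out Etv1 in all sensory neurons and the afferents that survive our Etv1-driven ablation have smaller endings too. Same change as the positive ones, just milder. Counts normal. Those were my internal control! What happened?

My best bet is that your survivors express some Etv1. Ablation needs enough driver activity to kill a cell, so low expressers can escape while still depending on the gene. Your knockout removes it from them too, which would give the same phenotype in milder form. They could also have expressed it only during development and switched it off before an adult ablation. Either way, surviving doesn't establish that they're Etv1 negative.

The next possibility is an indirect effect. Etv1 loss disrupts proprioceptors and their spindles, and altered target signals or limb use could affect other endings. That becomes more likely if the mutants are uncoordinated or the two populations share an end organ. If the animals are smaller, also check whether ending size simply scales with target size.

The quickest test is Etv1 RNAscope or immunostaining on ganglia from ablated animals with functional Etv1, alongside a marker for your surviving afferents. Quantify signal per cell, since settings chosen for bright neurons make dim ones look empty. Use knockout ganglia to define background, provided the deletion removes your probe target or epitope. Look at the same population in wild types while the endings are growing, too. Weak signal supports low expression, while signal only at early ages supports a developmental requirement. Bright survivors would mean the ablation is just incomplete.

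To settle whether the effect is direct, delete Etv1 sparsely, for example with low-dose neonatal AAV-Cre and a reporter in floxed mice, and compare against identically labeled wild types. Smaller endings in isolated knockout cells of that class indicate a cell-autonomous requirement. Normal endings favor an indirect effect, provided deletion happened early enough.

For now, use the same afferent class in littermate controls as your baseline, identified by an independent marker or anatomy, with animals as your n. Call them ablation-resistant afferents, and keep the data. If shrinkage tracks normal expression level, you may have found that Etv1 sets ending size in a graded way.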